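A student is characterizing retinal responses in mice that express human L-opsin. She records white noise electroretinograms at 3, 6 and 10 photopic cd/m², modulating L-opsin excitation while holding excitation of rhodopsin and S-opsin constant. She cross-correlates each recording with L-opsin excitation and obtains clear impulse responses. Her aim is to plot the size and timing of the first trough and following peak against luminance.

**1. The usual trough-then-peak search ignores polarity. When does that mislead?**

It misleads when rhodopsin is isolated in these mice at about 2.5 to 10 cd/m². Large, inverted cone-like responses can appear and belong outside the rod curves.

**2. Does that apply here?**

No. She modulates L-opsin and silences rhodopsin, so these are directly driven cone responses with ordinary polarity.

**3. How should she proceed?**

She should measure trough from baseline and peak from trough, plotting amplitudes and latencies at all three levels. Evidence across laboratories is mixed, so check such markers against the traces.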